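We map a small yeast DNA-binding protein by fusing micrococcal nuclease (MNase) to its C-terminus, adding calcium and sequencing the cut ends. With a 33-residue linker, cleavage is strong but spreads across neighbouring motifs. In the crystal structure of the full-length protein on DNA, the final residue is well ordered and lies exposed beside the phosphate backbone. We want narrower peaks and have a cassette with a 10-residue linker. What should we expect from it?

The usual way to narrow cuts is to shorten the linker, and its flaw is that the tether starts at the protein's terminus, which may be far from DNA.

Let d be the distance from the last fixed residue to DNA. Let R be the combined reach of any flexible tail, the linker and the nuclease. Treating DNA as a straight line, cuts fall within a half-width w:

w = √(R² − d²), provided R ≥ d.

This rough geometry suggests two ways to fail. If another domain makes d large, reducing R can abolish cutting. If a long tail supplies most of R, trimming the linker barely changes w.

Here the last residue is ordered and beside the backbone, so there is no tail and d is small. Then w ≈ R, and the linker is the main adjustable part of R. Expect narrower cutting, though the model cannot promise how much.

Go ahead with the 10-residue cassette. Confirm calcium-dependent cleavage, then compare peak widths with your existing strain at isolated motifs.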